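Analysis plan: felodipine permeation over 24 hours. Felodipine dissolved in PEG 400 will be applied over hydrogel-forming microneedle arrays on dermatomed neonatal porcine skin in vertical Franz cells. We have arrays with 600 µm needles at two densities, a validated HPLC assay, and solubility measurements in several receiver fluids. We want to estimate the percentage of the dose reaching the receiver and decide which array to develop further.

Every array will be held by an open steel grid clamped into the cell over a spacer. The hydrogel barely swells in PEG 400, so it must stay embedded to draw water from the skin. A loose mesh weight can let it lift out before swelling, producing zeros that would distort the comparison.

Beforehand, we will measure insertion depth at both densities, since crowded needles may penetrate less deeply. We will use the solubility data to choose a receiver co-solvent level that maintains sink conditions, probably within 5–30%.

Each cell will be prepared in this order.

1. Attach skin about 350 µm thick beneath a 0.5 mm steel spacer ring, which will surround the array and leave room for swelling.
2. With the skin on dental wax, press the array in for 30 seconds using a flat syringe plunger.
3. Cover the ring and array with a rigid grid, 28 mm across and 0.5 mm thick, with about 60 mm² open centrally.
4. Seat the donor on the grid and clamp the entire stack to the receiver.
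5. Add 1 mL of formulation and seal the donor.
6. Take the first sample by 15 minutes, as lag may be negligible, and continue to 24 hours.

Needle-free controls will measure passage through the surrounding skin. Cumulative delivery will equal the current concentration times the receiver volume, plus all drug withdrawn in earlier samples, expressed as a percentage of the dose.

At dismantling, we will record whether the needles are swollen and embedded and whether methylene blue reveals every hole. Cells with an imprint, unswollen needles and no delivery will be reported as retention failures, and will not count as evidence of impermeability.

Support for this assembly is limited to small in vitro work with one hydrogel, so a pilot will check the spacer against our backing thickness and swelling.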